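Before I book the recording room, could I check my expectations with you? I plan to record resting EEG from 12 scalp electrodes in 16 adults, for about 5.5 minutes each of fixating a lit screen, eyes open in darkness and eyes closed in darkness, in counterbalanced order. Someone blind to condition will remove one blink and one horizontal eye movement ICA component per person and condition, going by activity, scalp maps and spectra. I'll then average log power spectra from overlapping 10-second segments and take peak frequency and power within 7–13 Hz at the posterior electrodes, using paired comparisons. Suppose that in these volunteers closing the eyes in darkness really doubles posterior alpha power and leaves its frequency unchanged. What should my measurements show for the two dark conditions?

Your posterior electrodes will respond mainly to synchronous cortical currents, with smaller contributions from the eyes and muscles, so the question is whether cleaning or background activity could distort a true doubling.

Separate ICA removal deserves a look because blinks are scarce with the eyes closed. The component you label as a blink could then contain some alpha, and you would subtract different things in each condition. To erase a doubling, though, it would have to remove half the posterior alpha power, or about 30% of the amplitude, in that condition alone. Ocular components are frontal and dominated by low frequencies, whereas alpha components have posterior maps and an obvious spectral peak. With those features guiding selection, a loss that large is unlikely even with 12 channels. Subtracting a fixed spatial component also has little scope to move the peak frequency. If eye closure did nothing, I would expect nearly overlapping posterior spectra after this cleaning. Comparing the spectra before and after ICA will confirm that it changed little.

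The other consideration is that peak height includes the broadband background. If only the oscillation doubles and it starts at five times the background, the total rises from six units to eleven, or about 1.8-fold. That is a modest dilution, and resting posterior alpha in darkness should be prominent in most of your volunteers.

You should therefore see posterior peak power about twice as high with eyes closed as with eyes open in darkness. That is a difference of about 0.30 in log10 power, or 3 dB, perhaps slightly less, and a paired comparison in 16 people should detect it. Peak frequency should show no systematic shift, although individual estimates will wander by a few tenths of a hertz on your 0.1 Hz grid. I would go ahead and book the room.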